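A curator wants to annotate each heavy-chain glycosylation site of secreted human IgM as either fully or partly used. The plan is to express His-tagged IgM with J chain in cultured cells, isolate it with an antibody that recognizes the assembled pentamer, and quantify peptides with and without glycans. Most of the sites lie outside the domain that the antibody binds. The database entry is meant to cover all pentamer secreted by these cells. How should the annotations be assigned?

Let p be a site's occupancy in secreted pentamer. If purification recovers chains carrying that glycan with efficiency a, and chains lacking it with efficiency b, the measured occupancy is

m = ap / [ap + b(1 − p)].

For a partly used site, m equals p only when a equals b, and distance from the epitope does not guarantee that. In BG505 Env trimer, a few sites, some remote from the epitope, read more than 20% higher after PGT145 capture than after tag capture and sizing, presumably because the antibody prefers better-glycosylated trimers.

IgM need not follow Env, but one value of m cannot separate p from the recoveries. A second route is therefore needed. Divide a harvest between the antibody and Ni-NTA followed by size exclusion, collecting the pentamer peak, since the tag also recovers smaller assemblies. That route has its own a and b, so it supplies another estimate without settling p.

Compare the sites individually, and retest any discrepancy on a fresh harvest. Where it persists, enter both occupancies with their purifications. Annotate a site as fully used only when both routes support it.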